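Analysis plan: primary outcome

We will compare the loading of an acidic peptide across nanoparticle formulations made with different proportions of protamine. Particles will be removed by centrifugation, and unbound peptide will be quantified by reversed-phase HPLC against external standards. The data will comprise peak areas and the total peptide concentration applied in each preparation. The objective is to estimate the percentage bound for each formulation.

All calibrants and isolated supernatants will receive 75 µg/mL added protamine, whatever they already contain. Otherwise, protamine-poor injections may leave peptide behind, depressing the calibration and inflating subsequent samples, even with a high-acetonitrile gradient. Using pre-spike concentrations, loading (%) will equal 100 × (1 − free/total).

As the supporting evidence is qualitative and limited to one peptide, acceptance will require clear solutions, resolved peaks and negligible peptide in a protamine-only blank following the highest spiked calibrant. Persistent carry-over will prompt a larger addition and revalidation.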